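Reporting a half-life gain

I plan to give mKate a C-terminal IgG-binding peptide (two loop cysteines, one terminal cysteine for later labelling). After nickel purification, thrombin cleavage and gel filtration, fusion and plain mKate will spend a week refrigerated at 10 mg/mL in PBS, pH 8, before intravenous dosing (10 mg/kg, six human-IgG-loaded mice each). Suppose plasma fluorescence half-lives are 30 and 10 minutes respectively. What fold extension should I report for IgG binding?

You couldn't assign a fold extension to IgG binding from this design. The fusion preparation would last three times as long as mKate, but some or all of that could come from dimerisation.

The terminal cysteine is the reason. The loop cysteines can pair with each other, leaving one free thiol per molecule. At 10 mg/mL, roughly 0.3 mM, a week in aerated buffer at pH 8 is likely to join a substantial fraction through disulfides, even in the fridge. Gel filtration comes before storage, so it won't remove these, and plain mKate lacks the added cysteine.

Would that change clearance enough to matter? A monomer of about 30 kDa is filtered readily by the kidney, whereas a dimer of about 60 kDa approaches albumin's size and is filtered much more slowly. That alone could plausibly turn 10 minutes into 30. A dimer also carries two peptides, so it may bind IgG more strongly than the monomer you meant to test.

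Remove the terminal cysteine for this experiment, or cap it once the loop has formed. Repeat gel filtration shortly before dosing and confirm monomer by non-reducing SDS-PAGE. Then compare the fusion with a non-binding peptide variant in IgG-loaded mice, or test it with and without human IgG if it doesn't bind mouse IgG. That half-life ratio is the one to report for IgG binding.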